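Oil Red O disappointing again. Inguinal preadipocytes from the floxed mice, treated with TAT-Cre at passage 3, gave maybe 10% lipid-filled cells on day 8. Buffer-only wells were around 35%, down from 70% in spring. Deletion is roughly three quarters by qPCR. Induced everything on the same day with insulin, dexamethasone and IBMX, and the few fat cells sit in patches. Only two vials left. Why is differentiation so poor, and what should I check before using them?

Your cultures have probably lost adipogenic capacity, since even the controls have halved. The further drop could be TAT-Cre toxicity leaving wells subconfluent at induction, which fits the patches. A real gene requirement remains possible, but buffer alone cannot establish it.

Before thawing, check what changed since spring, especially serum lot, passage number and overgrowth during expansion. Test spent medium for mycoplasma and remake the inducers. Then use fresh wild-type inguinal cells to compare current and alternative serum, with and without 1 µM rosiglitazone. If fresh cells do well in your current medium, suspect the frozen stock. Also titrate TAT-Cre on them at roughly 0.5 to 2 µM, since any impairment there is independent of your gene.

Next, thaw one vial, treat as early as possible and replate at equal viable density. Induce each group two days after it reaches confluence, using 0.5 mM IBMX, 1 µM dexamethasone and 5 µg/mL insulin, then switch to insulin alone after two to three days. Include wells with and without rosiglitazone, which can mask a phenotype. Measure deletion on days 0 and 8 to catch undeleted cells taking over.

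If controls stay poor, keep the last vial and isolate fresh floxed cells. If toxicity persists, try adenoviral Cre against a GFP virus.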